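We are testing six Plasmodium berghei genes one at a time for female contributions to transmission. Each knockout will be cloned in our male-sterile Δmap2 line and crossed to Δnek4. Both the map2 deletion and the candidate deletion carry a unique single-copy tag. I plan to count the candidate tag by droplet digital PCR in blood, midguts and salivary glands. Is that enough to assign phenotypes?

Assay the map2 tag too, because that deletion may cause losses after fertilization that you would blame on your candidate. For each replicate and stage, calculate background copies / (background + candidate copies). With a neutral candidate, inheritance predicts 50%, so pilot a tagged neutral locus through to glands. Expect Δmap2 to hold that value in blood but run lower and scatter in oocysts and sporozoites. The evidence is thin, so let your pilot decide. I would make the clones in Δhap2, after confirming that its share stays near half.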